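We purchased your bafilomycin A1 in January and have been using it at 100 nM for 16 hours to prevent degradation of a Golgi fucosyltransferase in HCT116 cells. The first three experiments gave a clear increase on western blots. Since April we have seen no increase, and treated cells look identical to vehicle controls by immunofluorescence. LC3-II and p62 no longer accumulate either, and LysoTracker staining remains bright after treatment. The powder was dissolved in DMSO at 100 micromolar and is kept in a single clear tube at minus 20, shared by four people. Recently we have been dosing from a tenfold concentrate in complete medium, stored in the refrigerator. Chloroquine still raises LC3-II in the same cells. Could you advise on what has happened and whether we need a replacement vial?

Your bafilomycin has almost certainly lost activity. Bright LysoTracker and no LC3-II or p62 accumulation show that lysosomes remain acidic, while chloroquine confirms that the cells still respond.

The likeliest cause is the refrigerated concentrate, since bafilomycin is unstable in aqueous medium. Please discard it. Light, moisture and repeated thawing may also have damaged the DMSO stock.

To check, dilute that stock 1:1,000 directly into warm medium, treat for one to two hours, and stain with LysoTracker beside a vehicle control. If the signal disappears, the stock is usable. If it persists, you need a new vial.

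Store single-use aliquots in anhydrous DMSO at minus 20, protected from light, and dilute immediately before dosing. Please also repeat the experiments run since April, as those negatives aren't interpretable.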